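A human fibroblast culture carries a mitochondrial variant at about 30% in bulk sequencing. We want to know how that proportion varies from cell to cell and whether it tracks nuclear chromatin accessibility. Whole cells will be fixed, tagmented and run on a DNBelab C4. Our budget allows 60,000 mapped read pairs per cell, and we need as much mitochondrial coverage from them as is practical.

Fix in precooled absolute methanol for 10 minutes on ice. Only fragments that amplify get sequenced, and formaldehyde, the 10x choice, leaves crosslinks that may obstruct PCR in C4 droplets.

With N pairs, mitochondrial fraction f, b usable bases per pair and nonduplicate fraction u, unique mitochondrial bases total Nfbu. Depth is therefore Nfbu/16,569.

Assume b = 100 and u = 0.5. Formaldehyde's fraction, roughly a sixth, predicts 30×, whereas methanol's, roughly three fifths, predicts 110×. Transcription start site enrichment should improve too. Evidence is sparse, so measure f in a pilot.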